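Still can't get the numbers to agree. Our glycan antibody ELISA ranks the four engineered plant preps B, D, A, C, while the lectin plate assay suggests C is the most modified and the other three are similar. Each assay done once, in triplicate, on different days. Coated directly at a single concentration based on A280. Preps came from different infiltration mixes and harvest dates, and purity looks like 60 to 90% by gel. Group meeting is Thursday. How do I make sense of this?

I wouldn't trust either ranking yet. The likeliest problem is coating: A280 counts contaminants, so wells received different amounts of carrier, and host glycoproteins may bind the lectin. Alternatively, both assays are right, with C rich in a precursor or side product that the lectin assay scores as modified. If you're reading LDN-F from lost soybean agglutinin binding, for example, missing GalNAc also looks like conversion, and some fucosyltransferases yield substantial fucosylated GlcNAc without it. Saturation could also explain the three similar readings.

Before Thursday, run lectin and antibody blots with equal carrier loading. Lectin signal in C's other bands indicates contamination. A carrier band that looks highly modified by lectin but binds antibody weakly suggests different glycoforms, so check which transferases went into C's infiltration mix.

Then repeat both plates together, coating twofold dilutions from 5 µg/ml, including unmodified carrier and normalizing to parallel anti-tag or anti-carrier wells.

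Present the rankings as preliminary alongside the blots, and propose released-glycan MS on B and C if they still disagree.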